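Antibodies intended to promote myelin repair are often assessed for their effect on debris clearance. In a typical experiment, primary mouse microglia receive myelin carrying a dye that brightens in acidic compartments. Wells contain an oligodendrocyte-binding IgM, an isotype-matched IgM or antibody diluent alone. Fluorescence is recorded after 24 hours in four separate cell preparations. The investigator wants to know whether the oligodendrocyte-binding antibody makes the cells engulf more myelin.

Judge stimulation against the diluent. Control IgM can itself depress uptake, so an inactive antibody may outperform it. Within each preparation, use background-subtracted signals to calculate test/diluent, isotype/diluent and test/isotype. Report all three, with confidence intervals calculated from log ratios across preparations and transformed back. Claim increased uptake only if the test/diluent interval lies above 1, and call that increase specific only if the test/isotype interval does too. Evidence for suppression is limited, so let isotype/diluent show whether it occurs with your reagent.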